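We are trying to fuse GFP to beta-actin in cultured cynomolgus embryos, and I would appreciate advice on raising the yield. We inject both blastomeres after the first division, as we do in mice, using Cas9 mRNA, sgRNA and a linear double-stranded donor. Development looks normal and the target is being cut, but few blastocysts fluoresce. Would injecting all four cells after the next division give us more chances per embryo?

Your best prospect is to inject earlier, at the zygote stage. With n independent cells and success probability p per cell, the positive fraction is 1 − (1 − p)^n. Extra cells help only if p holds up. In cynomolgus embryos, the yield falls steeply after the first division and again after the second, even with every cell injected.

Begin inspecting about six hours after sperm injection. When both pronuclei show, deliver 1–3 pl containing 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor with arms near 800 bases.

Supplement that solution with 100 ng/µl CasRx mRNA and three or four guides against POLQ, each at 50 ng/µl. Curbing microhomology-mediated end joining this way may give about half again as many positives.

The monkey evidence covers very few loci, so check yours. Divide at least three collections between POLQ and control guides, measure knockdown by quantitative RT-PCR, and compare positive blastocysts per injected embryo within each collection. Sequence both junctions. Return to later injection only if it wins against zygotes run alongside.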